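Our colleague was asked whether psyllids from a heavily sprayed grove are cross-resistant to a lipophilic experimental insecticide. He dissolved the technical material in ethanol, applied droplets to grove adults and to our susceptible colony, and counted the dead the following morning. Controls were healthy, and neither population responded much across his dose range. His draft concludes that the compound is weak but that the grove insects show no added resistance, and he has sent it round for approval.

The resistance conclusion cannot stand yet. A resistance ratio divides the field LD50 by the susceptible LD50, and he has neither. Survival of the susceptible colony should direct attention to the vehicle. Ethanol may dissolve a lipophilic compound perfectly while delivering too little to reveal a difference between populations. Omitting surfactant can understate potency by an order of magnitude or more.

Before trying larger doses or another solvent, he should add 0.01% Tween-80, by diluting a 1% ethanolic stock hundredfold in ethanol. Because the benefit is known for only a few compounds, he should first give colony insects matched doses with and without it, each with its own control. Activity only with Tween would identify formulation as the obstacle.

He can then retest both populations with that vehicle in every dilution and control, using about ten adults per dose in each of three cohorts. With control deaths below 10%, he should correct for them, fit both 24-hour curves and report the ratio, its confidence interval and the vehicle.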